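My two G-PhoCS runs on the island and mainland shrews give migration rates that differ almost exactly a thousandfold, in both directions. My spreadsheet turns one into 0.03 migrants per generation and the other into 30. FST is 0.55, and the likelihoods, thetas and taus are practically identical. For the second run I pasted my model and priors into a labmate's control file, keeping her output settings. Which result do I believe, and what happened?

Believe 0.03, pending a quick check. Your labmate's file almost certainly has a different mig-rate-print factor, which multiplies migration rates before they are written to the trace. Values of 0.001 and 1 would give your thousandfold difference while leaving the inference untouched.

An FST of 0.55 suggests roughly 0.2 migrants per generation under a simple island model. That is only a crude guide, but 30 would erase nearly all differentiation.

You shouldn't need to rerun anything:

- Compare mig-rate-print and tau-theta-print in the two control files.
- Divide each trace column by its own run's print factor. With mig-rate-print at 0.001, a printed 0.1 means an actual rate of 100.
- Calculate migrants per generation as the unscaled migration rate times the unscaled theta of the receiving population, divided by four.

The runs should now agree. Do check theta even though it matches between runs, because a shared scaling mistake would throw both answers off. If the print factors turn out to be identical, compare the spreadsheet formulas, then check that her mig-rate-alpha and mig-rate-beta didn't survive your paste.

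Give the print factors their own spreadsheet cells for each run so this can't recur unnoticed.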